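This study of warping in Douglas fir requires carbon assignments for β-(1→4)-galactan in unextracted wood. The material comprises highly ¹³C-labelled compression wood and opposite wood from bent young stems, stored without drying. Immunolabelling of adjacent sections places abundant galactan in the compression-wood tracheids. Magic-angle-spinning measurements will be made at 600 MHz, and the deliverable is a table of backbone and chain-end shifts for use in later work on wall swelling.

We expect the galactan to be relatively immobile and disordered despite wet storage. Mobility selection would then miss much of it, and INADEQUATE would resolve it poorly from cellulose. Because that expectation derives from one pine species, we will first compare 1D cross-polarisation (CP) spectra with direct-polarisation spectra recycled at 2 s and 20 s. Sharp galactan signals favoured at 2 s will send us to direct-polarisation INADEQUATE.

If the signals remain broad, both woods will undergo identically acquired and processed CP proton-driven spin diffusion. A 30 ms mixing time will keep correlations largely within individual residues.

Slices will be taken through galactose C4 at 78.5 ppm for the backbone and 69.5 ppm for chain ends. To suppress overlapping signals, we will calculate compression slice − k × opposite slice, setting k initially from cellulose at 89 ppm. An assignment will require a full galactose pattern whose positions withstand changes in k. Difference intensities will not be converted to concentrations, since opposite wood contains some galactan and differs in other components.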